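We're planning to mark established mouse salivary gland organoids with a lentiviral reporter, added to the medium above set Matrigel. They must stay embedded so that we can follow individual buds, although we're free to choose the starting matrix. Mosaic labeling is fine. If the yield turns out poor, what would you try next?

When delivery depends on passage through a gel, it's natural to assume that anything made with that gel will fail too. However, permeability belongs to the finished material, and a second ingredient can change it unexpectedly. Treating Matrigel as an obstacle in every formulation could push you to extract the organoids needlessly and lose track of your buds.

For breast cancer organoids, blending it with alginate microgels takes labeling from almost nothing to nearly 90%. Bulk alginate's small pores wouldn't suggest this, and the mechanism is unresolved. Salivary tissue may benefit too, but only a pilot will tell.

Mix packed 0.5 wt% microgels 1:1 with cold Matrigel, seed shallowly, let it set, and add vector later. Include pure Matrigel, suspension-transduced and vector-free controls, and confirm that budding looks normal. Stay with those proportions, since extra alginate changes the mechanics and can alter organoid shape.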